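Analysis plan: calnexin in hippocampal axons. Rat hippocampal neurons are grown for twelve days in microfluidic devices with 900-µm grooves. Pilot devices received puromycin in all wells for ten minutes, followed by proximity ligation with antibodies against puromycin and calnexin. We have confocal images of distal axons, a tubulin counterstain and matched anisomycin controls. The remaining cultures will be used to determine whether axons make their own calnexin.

The pilot leaves origin unresolved, because puromycin given to cell bodies can produce distal signal within minutes, despite long grooves. We will therefore pulse only axons, keeping their compartment at lower volume, and fix immediately. Sister devices will receive an identical somatic pulse, with volumes reversed, to measure crossover. Both compartments will be imaged throughout.

We will compare puncta per tubulin-positive axonal area. Local synthesis is supported if axonal labelling exceeds inhibitor-pretreated background while cell bodies stay unlabelled, and more strongly if it also exceeds crossover. Evidence on crossover is limited, so we will assume no correction factor.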